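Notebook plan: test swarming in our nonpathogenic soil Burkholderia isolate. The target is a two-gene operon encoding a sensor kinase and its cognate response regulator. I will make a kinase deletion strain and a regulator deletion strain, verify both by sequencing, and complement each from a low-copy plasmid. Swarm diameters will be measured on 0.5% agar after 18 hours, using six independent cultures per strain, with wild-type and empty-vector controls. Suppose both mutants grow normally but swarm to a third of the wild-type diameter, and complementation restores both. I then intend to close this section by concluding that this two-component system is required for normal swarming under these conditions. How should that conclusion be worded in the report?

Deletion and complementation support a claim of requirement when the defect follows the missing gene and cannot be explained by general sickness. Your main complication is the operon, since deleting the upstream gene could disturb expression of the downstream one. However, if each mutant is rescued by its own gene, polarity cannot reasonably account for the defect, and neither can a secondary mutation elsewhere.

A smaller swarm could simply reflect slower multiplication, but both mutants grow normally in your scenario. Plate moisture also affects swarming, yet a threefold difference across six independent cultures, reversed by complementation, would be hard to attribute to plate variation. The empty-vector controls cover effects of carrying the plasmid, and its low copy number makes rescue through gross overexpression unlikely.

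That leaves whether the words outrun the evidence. When you delete the kinase, the cell goes on making the regulator, which can receive phosphate from other kinases or acetyl phosphate and may have lost its usual means of shedding it. When you delete the regulator, the kinase can still phosphorylate itself and may hand that phosphate to another pathway. Neither strain is necessarily equivalent to one without the system.

Such stray activity could reduce swarming in both mutants, and complementation would cure it by reuniting the pair. Your expected results therefore fit both a system that swarming needs and a dispensable system whose separated halves interfere. How often the second occurs is uncertain, and only removing both genes will show which you have. If that strain swarms like wild type, "required" would be wrong.

Limit the report to this: "Deleting either gene individually impaired swarming on 0.5% agar at 18 hours, with normal growth and rescue by complementation. Whether the system as a whole is required remains untested." Build and assay the double deletion before making the stronger claim.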